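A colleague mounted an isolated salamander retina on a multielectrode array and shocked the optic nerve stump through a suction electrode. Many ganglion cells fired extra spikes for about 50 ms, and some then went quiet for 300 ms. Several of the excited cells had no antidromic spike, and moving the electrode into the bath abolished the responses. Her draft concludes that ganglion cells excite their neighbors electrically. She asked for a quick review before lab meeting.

Both controls leave open that stimulating the nerve changes the cells' own excitability, so neither establishes a network origin. Record the same cells in 100 µM meclofenamic acid to block gap junctions, comparing the burst and the pause separately with baseline. Expect the pause to disappear, showing that the drug acted, while the burst persists. Coupling alone would then be an unlikely explanation for the burst. Altered intrinsic excitability would be plausible but unproven, since blockade can be partial. For now, the draft should say only that the extra firing depends on nerve stimulation.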